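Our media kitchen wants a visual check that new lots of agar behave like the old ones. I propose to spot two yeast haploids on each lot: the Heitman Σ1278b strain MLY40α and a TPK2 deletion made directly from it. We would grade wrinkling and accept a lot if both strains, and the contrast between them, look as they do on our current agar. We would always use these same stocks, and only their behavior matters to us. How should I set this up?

Use the pair as proposed. Pour yeast extract and peptone plates with 0.5% glucose from the old and new agar on the same day, keeping the other ingredients, volume and drying time constant. Spot equal amounts of both strains on each plate, incubate the plates together and compare them on day six.

Label the contrast as the effect of deleting TPK2 in MLY40α. That parent has a premature stop in RIM15, and in haploids of this lineage, RIM15 loss strengthens the otherwise slight smoothing caused by deleting TPK2. Measuring what TPK2 does alone would require a parent with intact RIM15, such as MLY41a, but your test makes no such claim.

*Is the stop really what makes this knockout smoother, and would a different explanation change our procedure?*

It is the best explanation, though some other difference in MLY40α might share responsibility. Your procedure is the same either way, because identical genotypes go onto both lots and the agar is what varies. Freeze working stocks and start testing lots, with no sequencing or rebuilding.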